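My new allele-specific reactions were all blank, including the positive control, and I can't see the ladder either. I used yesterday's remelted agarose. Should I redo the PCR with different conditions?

No, don't change the PCR yet. A missing ladder points to the gel or imaging, and the likeliest cause is that the stain was left out or lost strength on remelting.

Soak the gel for 20 to 30 minutes in fresh stain, such as 0.5 µg/ml ethidium bromide or 3X GelRed, and image it again. If it's still blank, check the lamp and filter with a gel known to have bands. If those work, the DNA may have run off, so check the dye front and electrode direction. Then run your leftover product and fresh ladder on a freshly made, stained gel.

Only revisit the PCR if the ladder appears and the positive control stays blank. In that case, remake the mix and try an annealing gradient of 55 to 65 °C.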